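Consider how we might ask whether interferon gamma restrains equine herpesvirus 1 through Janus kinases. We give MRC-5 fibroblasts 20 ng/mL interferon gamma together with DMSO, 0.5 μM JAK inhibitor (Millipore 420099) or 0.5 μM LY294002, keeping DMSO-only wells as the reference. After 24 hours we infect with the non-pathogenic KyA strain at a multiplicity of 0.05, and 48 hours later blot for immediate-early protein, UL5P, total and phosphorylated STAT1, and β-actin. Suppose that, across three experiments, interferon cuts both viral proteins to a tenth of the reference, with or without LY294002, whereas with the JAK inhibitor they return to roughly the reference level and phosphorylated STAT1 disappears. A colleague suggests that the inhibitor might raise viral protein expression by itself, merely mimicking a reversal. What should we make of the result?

Let's follow the viral protein. At a multiplicity of 0.05, we initially infect roughly 5% of cells, so the 48-hour signal reflects entry, expression and subsequent spread. Protein can leave in virions or detached cells, but that loss should be greatest where infection thrives, shrinking the apparent protection. What remains reaches the blot, where actin accounts for loading and two viral proteins agree.

Where could the inhibitor add signal? Infected fibroblasts can make their own type I interferon, which also uses Janus kinases, so blocking it might help spread. But to mimic reversal while interferon gamma kept working, the inhibitor would have to boost expression about tenfold and happen to land at the reference level. Saturation of the culture could make that landing less coincidental, but interferon gamma would still have to protect cells whose STAT1 phosphorylation had vanished. That is unlikely, since its receptor signals through JAK1 and JAK2. An inhibitor-only well would measure any smaller boost.

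We should therefore read this as a real reversal: interferon gamma restrains KyA protein accumulation through Janus kinase activity, with no sign of a requirement for PI3K at this modest LY294002 dose. The result does not identify which Janus kinase matters or prove that STAT1 itself is required.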